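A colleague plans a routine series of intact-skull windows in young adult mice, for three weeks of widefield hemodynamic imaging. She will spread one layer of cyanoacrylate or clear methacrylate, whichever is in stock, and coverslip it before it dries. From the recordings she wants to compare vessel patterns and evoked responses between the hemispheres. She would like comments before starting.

Recordings through either adhesive, coverslipped as one wet layer, have permanent blind patches. Whatever is hidden on one side cannot be compared with the other. I recommend UV-cured NOA61, which leaves fewer patches and shows more surface vessels.

She should place a little on clean, dry skull without chemical pretreatment, remove bubbles, add the coverslip, and fill from the sides. The key step is removing residual bubbles under magnification, as curing preserves them. She should then shield the eyes and cure at 310–330 nm for two to five minutes, stopping once solid to limit heating.

The reason for the advantage is not established. Curing on demand may allow more defects to be corrected. Her adhesives might instead set unevenly under glass, so thin coats could prove as good. She needn't resolve this to choose.

Findings vary between labs, so she should blind-score about three cadaver windows per method and inspect her first live mice weekly. That tests clarity and leaves the cause open. I would approve the plan with NOA61 substituted.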